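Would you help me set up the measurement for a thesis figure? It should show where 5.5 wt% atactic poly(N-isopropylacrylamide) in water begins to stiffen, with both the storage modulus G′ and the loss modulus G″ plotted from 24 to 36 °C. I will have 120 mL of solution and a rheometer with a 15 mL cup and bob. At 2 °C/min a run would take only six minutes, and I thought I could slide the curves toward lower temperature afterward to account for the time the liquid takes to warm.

Heat at 0.2 °C/min and leave the temperature axis alone. For this solution in a cup and bob, ramps of 1–2 °C/min record the G′ upturn at a lower temperature than slow ramps do, so sliding the curve down takes it farther from the slow result. Its dip in G″ also vanishes at 2 °C/min. The onset levels off at 0.2–0.5 °C/min, although the curve already moves a little at 0.5. Findings are mixed from one laboratory to another, so measure the direction and size of the shift on your instrument.

1. Set 5 rad/s and 10% strain, and decide how you will read the onset from the G′ baseline.
2. Run one fresh portion at 0.2 °C/min, which takes an hour, and another at 2 °C/min.
3. Repeat both with fresh portions to estimate scatter. You will still have 60 mL left.
4. Overlay the unadjusted curves. Accept the fast rate only if its onset agrees within scatter and it retains the features your figure needs.
5. If the onsets differ either way, or the dip is lost, work at slow rates. A fresh run at 0.3 °C/min will show whether the onset has stopped moving near 0.2. Go slower if it hasn't.
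6. Label the upturn as the onset of stiffening, since this solution gels up to a few degrees later.

The student wrote back, "Why would faster heating make it happen sooner? Do I need to know that before I start?"

The adviser replied, "The cause is unsettled. The sensor might warm more slowly than the liquid, or chains might remain associated from earlier runs. A thermocouple in the liquid would reveal a temperature offset, and fresh portions exclude carryover. Either way, you want an onset that no longer depends on rate, so the plan stands. Start with the run at 0.2 °C/min."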